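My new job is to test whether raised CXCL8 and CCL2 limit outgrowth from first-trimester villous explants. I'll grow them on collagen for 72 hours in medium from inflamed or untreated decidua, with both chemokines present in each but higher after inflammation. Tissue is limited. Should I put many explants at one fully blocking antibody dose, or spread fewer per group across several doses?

The first option buys precision, but assumes that taking away all of a factor undoes having too much. If a little helps and a lot hinders, I could pass straight through the healthy range and see no improvement.

That is probably what happens to trophoblast cell lines in scratch assays: they seem to need baseline CXCL8 and CCL2, so near-complete blockade slows them and hides rescue. Explants might behave likewise, leaving me with a precise but false negative. I can't assume so, particularly as blocking these chemokines can move invasion and migration in opposite directions.

I'll take the second option and try to remove only the excess, measuring outgrowth itself. I'll begin with twofold steps from 0.125 to 2 µg/mL, plus a fully blocking dose, in both media with matched isotype. Single antibodies and the pair can be spread over successive placentas, each with its own controls. Overshoot should appear as rescue that fades at higher doses while control outgrowth shrinks. I'll then concentrate my replicates around the lowest dose that restores outgrowth and spares the control.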